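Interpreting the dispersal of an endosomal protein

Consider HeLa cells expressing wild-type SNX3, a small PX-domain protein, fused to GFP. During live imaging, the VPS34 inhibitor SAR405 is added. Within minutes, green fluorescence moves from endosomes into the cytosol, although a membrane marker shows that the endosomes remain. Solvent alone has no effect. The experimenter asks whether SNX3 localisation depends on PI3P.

Such an inference is unsafe when it rests on mutations that may also disrupt protein association. The TKS5 double mutant combines R42A, which removes detectable lipid binding but little recruitment, with R93A, which removes MT1-MMP association and recruitment. Mutational evidence therefore requires partner tests on single mutants.

Here the domain is unaltered and the lipid itself is depleted, so the usual reading holds. Measure endosomal intensity relative to cytosol before and after treatment, compare with solvent, and report that localisation depends on PI3P. This does not imply that PI3P alone suffices.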